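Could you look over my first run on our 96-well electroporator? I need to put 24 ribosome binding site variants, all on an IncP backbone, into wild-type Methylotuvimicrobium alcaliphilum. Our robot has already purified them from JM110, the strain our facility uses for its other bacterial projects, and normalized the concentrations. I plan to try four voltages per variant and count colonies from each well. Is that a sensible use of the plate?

Screening voltages is the normal way to start on a new instrument, but with this DNA every well could be blank. JM110 lacks Dam and Dcm methylation, and plasmid missing Dcm or both marks can fail entirely in M. alcaliphilum. Moving from cuvettes to wells does not change that.

1. Move the variants into DH10B or TOP10, which supply both marks, and purify them again. Do not substitute BL21, which lacks Dcm.
2. Pilot one variant beside a known replicating vector from the same host and no-DNA wells. Include its JM110 preparation too, since the host advice rests on limited evidence.
3. Using only the new DNA, compare voltages, wash buffers and antibiotic-free recovery periods on either side of overnight.
4. Rank conditions across about three runs by colonies / (micrograms of DNA × fraction plated). Verify colonies by PCR, then run all 24 variants.

If the IncP backbone still establishes poorly, try cells cured of their native plasmid. That plasmid appears to interfere even with conjugation, though curing is not proven to help electroporation.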